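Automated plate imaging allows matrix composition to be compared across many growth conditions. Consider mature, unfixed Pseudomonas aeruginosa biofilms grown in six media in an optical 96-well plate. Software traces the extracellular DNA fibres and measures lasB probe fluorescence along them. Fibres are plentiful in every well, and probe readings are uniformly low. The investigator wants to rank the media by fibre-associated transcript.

Most investigators would first lengthen the exposure or add more probe. Neither removes the obstacle, which is DNA masking the RNA attached to it. Instead, precede hybridisation with limited digestion: 30 minutes at 37°C in 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I. Signal can rise severalfold, although fibres fragment as the dose climbs. Since these amounts are not established for microplates, inspect pilot wells for the lowest concentration combining clear labelling with traceable fibres. Apply it throughout, including controls, and interpret the ranking as one of accessible RNA.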